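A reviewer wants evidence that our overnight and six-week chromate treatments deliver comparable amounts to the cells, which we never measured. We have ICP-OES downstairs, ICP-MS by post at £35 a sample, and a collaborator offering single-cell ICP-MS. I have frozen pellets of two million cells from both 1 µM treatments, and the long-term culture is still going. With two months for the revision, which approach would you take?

I'd post samples for bulk ICP-MS, which answers the reviewer's question directly and should leave time for a repeat. For scale, if your cells hold 1 to 10 ng chromium per million, one pellet in 5 mL gives 0.4 to 4 µg/L. That is comfortable for ICP-MS with clean blanks, but marginal for many OES instruments.

1. This week, confirm turnaround and send one pellet from each treatment with a blank, if you can spare them. Ask for chromium-52 in helium collision mode, because carbon from the cells interferes at that mass.
2. Meanwhile, collect three separate harvests from the long-term culture, three independent overnight treatments and three untreated controls. Match density and time since dosing. If the culture is now past six weeks, report its age and compare it with the frozen material.
3. Count the cells, wash three times in cold PBS and save an aliquot for protein. Your old pellets are only comparable if they were also washed well.
4. Unless the facility does the digestion, heat each pellet in 200 µL trace-metal nitric acid at about 80 °C for two hours, loosely capped in a hood. Cool, add 100 µL of 30% peroxide, rewarm until clear and dilute to 5 mL. Avoid stainless steel, which sheds chromium.
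5. Include three digestion blanks and a spiked sample. With the pilot, that's 16 samples, or £560.

ICP-OES becomes worthwhile if the pilot puts you well above its quantification limit, or you can pool 10 to 20 million cells. I'd use single-cell ICP-MS only if the reviewer asks about differences between cells, as method development could swallow both months.

Report the ratio between treatments with its confidence interval, since a nonsignificant difference doesn't establish equivalence. Leave time for a mismatch, because chromium in repeatedly passaged cells can settle well below the overnight level despite fresh dosing, perhaps through crowding and dilution by division between feeds. Your line and schedule may differ, so let the pilot decide.

If the amounts differ, estimate the matching overnight dose as 1 µM × six-week burden / overnight burden, subtracting untreated background from both. Run a short dose series around that estimate at the long-term culture's harvest density, for example 0.1, 0.2, 0.35, 0.5 and 1 µM if the six-week cells hold less. Then repeat your key endpoint at the dose matching the six-week burden.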